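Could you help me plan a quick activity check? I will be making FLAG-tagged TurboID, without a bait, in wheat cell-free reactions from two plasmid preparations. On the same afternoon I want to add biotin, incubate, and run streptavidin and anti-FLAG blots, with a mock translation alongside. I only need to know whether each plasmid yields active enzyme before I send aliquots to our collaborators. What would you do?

I would use the enzyme's own biotin band, just as your setup allows. You would need a separate acceptor substrate for unfused AirID from wheat extract or E. coli, because it shows no detectable self-labelling even when it is working. Yours is TurboID straight from cell-free synthesis, and it labels itself readily.

Save a little of each product before adding biotin. Give both products and the mock the same biotin concentration and incubation, then stop them in sample buffer and load equal volumes. Use the FLAG blot to confirm synthesis and find the enzyme's position. On the streptavidin blot, a band at that position above the mock shows activity. Disregard extract bands shared by all the lanes. If one product is blank, check its expression and your reagents before blaming the plasmid.

Tell your collaborators that this establishes activity, and that partner specificity will need controls in their own experiment. Send aliquots of each plasmid whose product gives a self-band above the mock.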